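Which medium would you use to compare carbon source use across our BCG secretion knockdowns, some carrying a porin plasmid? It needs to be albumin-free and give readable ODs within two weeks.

I would use a Sauton-type base without glycerol, replacing asparagine with 0.5 g/L ammonium sulfate, buffered to pH 6.8 with 50 mM MOPS and supplemented with 0.02% tyloxapol. If any porin strain is an ESX-5 knockdown, keep the iron but omit both zinc and copper throughout. Either can inhibit such strains in M. tuberculosis, even unrepressed, and possibly in BCG. Otherwise, add trace zinc. Avoid Tween, which supplies oleate. Add 0.2% glycerol, 0.2% glucose or 0.1% acetate individually.

Pre-deplete the knockdowns, wash twice and start at OD 0.05 to 0.1. Include empty-vector strains and a no-added-carbon control for each, since citrate and stored lipids may contribute background.

Pilot it with wild type and unrepressed knockdowns, with and without porin. Glycerol is the safest bet for readable growth within two weeks. If growth is too slow, titrate any omitted zinc back to a level the porin knockdowns tolerate, or add 0.5 g/L asparagine, accepting some extra carbon. Albumin-free 7H9 with tyloxapol is an easier alternative if its glutamate background, copper and zinc are acceptable.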